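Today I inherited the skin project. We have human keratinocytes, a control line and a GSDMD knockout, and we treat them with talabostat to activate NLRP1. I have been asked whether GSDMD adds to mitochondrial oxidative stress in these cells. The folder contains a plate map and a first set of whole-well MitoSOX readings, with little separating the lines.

Before trusting that similarity, I need to consider what remained in the wells. Controls can burst through pyroptosis, and losing half would cancel a doubling per cell. Reading earlier might miss the response, while selecting dye-excluding cells would discard those with pores.

Glycine suits the problem because pores stay active while rupture is held back. I'll set up both lines, treated and untreated, with and without 5 mM glycine. It goes in an hour ahead of talabostat and stays in the stain, washes and reading buffer.

The evidence is slim and comes from mouse macrophages, so I must establish protection here. I'll collect supernatant before staining and calculate LDH release as 100 × (sample − untreated)/(fully lysed − untreated). Unless glycine brings controls near the knockout, I'll cut the dose or duration. I'll count cells too, since glycine won't rescue detached or apoptotic keratinocytes.

Then I'll subtract blanks, normalize to each condition's untreated wells, and test the genotype-by-glycine interaction over independent repeats. Extra control signal appearing with glycine would point to a masked GSDMD contribution.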